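Seeing sensor-bearing bacteria scattered thinly in a squid, a hasty observer would call the strain poor at aggregating. Yet with a plain fluorescent label, that strain forms large clusters. The signalling sensor disrupts them, possibly because it is expressed so heavily.

An actin drug can be misjudged too. It appears to make endothelial secretory granules fuse together, but the effect depends on a labelling antibody that traps their cargo and probably holds up membrane retrieval. Each observation is partly made by its label.

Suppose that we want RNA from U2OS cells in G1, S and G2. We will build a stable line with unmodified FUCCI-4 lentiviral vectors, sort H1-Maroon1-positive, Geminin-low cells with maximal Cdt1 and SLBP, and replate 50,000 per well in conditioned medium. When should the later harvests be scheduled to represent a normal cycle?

The timetable assumes that cells carrying a label on their chromosomes keep their usual pace, although labels in contact with active structures can change what those structures do. Like the sensor and antibody, H1-Maroon1 may be a participant: sparse evidence indicates that its stable expression can slow U2OS proliferation. Harvests could miss their phases or sample an abnormal cycle. Separately, cells with maximal Cdt1 and SLBP are often quiescent or senescent and may never reach S.

Delete H1-Maroon1 before packaging, leaving the three reporters that suffice for interphase. Start from cells with low Geminin, moderate SLBP and modest Cdt1. Once the line's growth matches the parent's, film a sorted pilot. Schedule the S harvest when Geminin is intermediate, and the G2 harvest when it peaks, before SLBP fades toward mitosis.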